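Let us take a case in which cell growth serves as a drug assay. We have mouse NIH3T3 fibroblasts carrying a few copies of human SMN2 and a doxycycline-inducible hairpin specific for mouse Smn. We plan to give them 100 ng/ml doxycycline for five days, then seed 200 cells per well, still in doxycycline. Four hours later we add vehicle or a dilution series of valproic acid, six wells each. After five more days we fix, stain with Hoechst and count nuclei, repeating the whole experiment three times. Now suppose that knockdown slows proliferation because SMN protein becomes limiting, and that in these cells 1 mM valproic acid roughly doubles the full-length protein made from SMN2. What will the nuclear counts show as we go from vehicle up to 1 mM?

Let's start with what nuclear counting relies on. It suits adherent, dividing cells that stay below confluence, and as a rescue assay it needs the drug's benefit to outweigh its other effects on growth. Our fibroblasts fit the first requirements well. Healthy NIH3T3 cells double roughly every 20 to 24 hours, so 200 cells become at most about 6,000 to 13,000, and depleted cells will leave plenty of room in a 96-well plate. Five days of pretreatment also means that SMN is already limiting when the drug arrives.

The last requirement needs more thought, because valproic acid inhibits histone deacetylases and can itself slow division. We can put rough numbers on both effects. If depleted cells manage three doublings instead of five or six, doubling their SMN2-derived protein might recover one or two. At 1 mM, valproate might cost 10 to 20 percent of the growth rate, or roughly half a doubling to one. To erase the rescue, it would need to be at the harsh end of that range while the extra SMN did little. That is possible, but these cells are specifically limited by SMN, and strong arrest usually takes several millimolar.

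Could the drug instead weaken the knockdown and let mouse Smn return? Doxycycline is present throughout, and deacetylase inhibition tends to sustain transgene expression, so we have little reason to expect the hairpin to switch off. Nor do we need that explanation when human SMN is already doubling.

We should therefore see counts rise with dose, staying near vehicle at the lowest concentrations and reaching very roughly 1.5 to 2 times vehicle towards 1 mM, perhaps flattening at the top. Rescue should be partial, remaining below uninduced cells. The same series on knockdown cells lacking SMN2 would confirm that the gain depends on the human gene.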